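When does a trusted marker stop meaning what it usually means? The Vibrio cholerae gene hutA normally signals iron shortage. Remove the bacterium's efflux pumps, however, and envelope stress switches it on in rich medium, with no matching rise in other iron-responsive genes.

The β-galactosidase stain normally identifies senescent cells. A week after brief bafilomycin treatment, such cells can be almost unstained yet still enlarged and rich in arrest markers, probably because their lysosomal enzyme remains impaired. Each manipulation affects the making of the marker itself.

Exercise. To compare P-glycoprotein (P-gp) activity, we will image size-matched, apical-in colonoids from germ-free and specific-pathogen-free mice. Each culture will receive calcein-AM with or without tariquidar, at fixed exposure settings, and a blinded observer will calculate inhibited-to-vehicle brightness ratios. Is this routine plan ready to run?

Solution. This marker is also made by the cells being compared, so differences in making it enter the result. The microbiota is the manipulation, and dye-cleaving esterases are the counterpart of the lysosomal enzyme. Faster cleavage can both raise brightness and shrink the inhibitor ratio, falsely suggesting less P-gp.

The plan is not ready. Colonization can strongly induce carboxylesterases together with P-gp, so better pumpers may glow more, although that explanation remains unproven. With export confined to the lumen, even the direction is uncertain. Switch to monolayers with verified barriers, and measure bidirectional digoxin transport. Tariquidar should bring the efflux ratio toward one. Compare that inhibitor-sensitive component, animal by animal.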